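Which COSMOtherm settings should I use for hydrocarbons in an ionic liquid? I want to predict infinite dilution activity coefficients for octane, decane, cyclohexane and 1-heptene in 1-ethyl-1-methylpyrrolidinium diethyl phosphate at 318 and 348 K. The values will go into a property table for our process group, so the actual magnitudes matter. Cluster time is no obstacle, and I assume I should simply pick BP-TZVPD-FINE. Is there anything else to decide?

Start with BP-SVP-AM1, even though you can afford more. In your liquid, FINE gives roughly ten times the true γ∞ for octane and decane, and around four to six times for cycloalkanes and alkenes. The cheapest level lands nearest, though on the low side, while BP-TZVP is lower again. FINE earns its cost for small alcohols and ketones.

Findings vary from lab to lab, so test this on your installation. Look up measured values for two or three members of each hydrocarbon family, in your liquid or the most similar one available. Calculate them at all three levels with matching solute and ion files, which for BP-SVP-AM1 means BP/SVP COSMO single points on AM1 geometries. If you enter the ions separately, divide γ∞ by two to get the ion-pair basis, unless the software already does that.

Score each family by the root mean square of ln(predicted/measured), since percentage errors reward guessing low. Fill your table from each family's best level, keep FINE where they tie, and supply measured values wherever none is accurate enough for the process group.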